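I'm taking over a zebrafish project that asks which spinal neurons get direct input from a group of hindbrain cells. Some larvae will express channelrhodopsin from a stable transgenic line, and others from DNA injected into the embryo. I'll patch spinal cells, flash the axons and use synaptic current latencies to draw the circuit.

I need a known direct connection as a yardstick for each delivery method. In mouse striatum, dopamine axon currents begin later with Ai32 than with virus. Whether my fish show anything comparable needs testing, or I could mistake a technical lag for a relay. I'll record that connection in several larvae per method with identical strong flashes, check for drift, and compare mean latency and its standard deviation separately. Low jitter can't exclude a fixed lag. Unless confidence intervals rule out differences big enough to redraw the circuit, I'll analyse the groups apart.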